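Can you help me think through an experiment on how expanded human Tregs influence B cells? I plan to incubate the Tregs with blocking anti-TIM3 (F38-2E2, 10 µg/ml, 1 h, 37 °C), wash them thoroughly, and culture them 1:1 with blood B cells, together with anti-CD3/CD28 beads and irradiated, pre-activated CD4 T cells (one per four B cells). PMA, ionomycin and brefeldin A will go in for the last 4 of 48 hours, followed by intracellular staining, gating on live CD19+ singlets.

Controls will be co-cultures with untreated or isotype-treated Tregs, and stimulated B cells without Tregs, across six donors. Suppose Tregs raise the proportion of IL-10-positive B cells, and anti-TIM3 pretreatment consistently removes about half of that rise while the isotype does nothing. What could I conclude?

Pretreating and washing restricts blockade mainly to the Tregs, because bound antibody stays with them while free antibody is removed. Could enough carry over to act directly on B cells? Three washes at roughly 50-fold dilution each would reduce 10 µg/ml to below 0.1 ng/ml. Even if all the bound antibody later detached, typical cell densities would give roughly nanograms per millilitre, about a thousandfold or more below your blocking dose. That is very unlikely to halve the response, and the inactive isotype argues against nonspecific Fc effects.

You could therefore conclude that expanded Tregs increase the proportion of B cells able to produce IL-10, and that TIM3 on the Tregs contributes to this effect. Show the paired values for all six donors, comparing anti-TIM3 with isotype.

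The remaining half could reflect other pathways or incomplete blockade over 48 hours, so it does not measure TIM3's exact share. The design also leaves open whether the Tregs act on B cells directly or through the irradiated CD4 cells.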